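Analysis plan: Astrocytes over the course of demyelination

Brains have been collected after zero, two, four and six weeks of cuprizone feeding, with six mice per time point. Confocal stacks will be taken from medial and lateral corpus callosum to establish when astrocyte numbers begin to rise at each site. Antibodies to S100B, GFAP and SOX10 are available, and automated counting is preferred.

Coverage will determine the marker before automation is considered. We provisionally assign GFAP laterally, where S100B can overlook a third or more of GFAP-positive cells despite near-complete labeling at the demyelinating midline. Because supporting data are scarce, every time point will be co-stained with all three antibodies and DAPI. Within SOX10-negative cells at each fixed site, upper-bound coverage equals cells carrying a given marker divided by cells carrying either. We will adopt the marker that stays high across weeks, since shifting expression could imitate growth, and report marker-positive counts.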